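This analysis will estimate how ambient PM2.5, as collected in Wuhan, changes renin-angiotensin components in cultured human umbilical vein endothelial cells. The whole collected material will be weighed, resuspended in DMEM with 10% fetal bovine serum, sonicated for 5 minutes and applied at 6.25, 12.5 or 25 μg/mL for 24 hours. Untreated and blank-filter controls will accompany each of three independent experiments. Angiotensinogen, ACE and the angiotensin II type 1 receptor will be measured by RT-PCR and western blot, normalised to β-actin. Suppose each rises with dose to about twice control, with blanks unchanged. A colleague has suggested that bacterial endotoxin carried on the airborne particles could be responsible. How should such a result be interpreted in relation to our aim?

Your colleague's mechanism is credible, and blank filters wouldn't reveal it, because they never collect airborne material. Endothelial cells respond to endotoxin, particularly with serum supplying soluble CD14. At a rough loading of 1 to 50 endotoxin units per milligram, your top dose would deliver about 0.025 to 1.25 units per mL, and the upper end could contribute. However, your aim concerns PM2.5 as collected, and airborne endotoxin is one of its constituents, alongside metals, salts and organics. Even if it caused the whole response, your conclusion about that material would hold.

To get a wrong answer with clean blanks, you would need activity acquired after collection and only on loaded filters, such as bacteria growing on damp deposits. That would have to add endotoxin comparable to or greater than the native load, which is unlikely if the filters were kept dry and frozen and the suspensions made fresh. Contamination from shared reagents or handling should have shown in the blanks.

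I would interpret the result as showing that this Wuhan PM2.5 raises angiotensinogen, ACE and type 1 receptor mRNA and protein dose-dependently in these cells, to about twice control at 24 hours. That answers your aim as it stands. Attribute the effect to the whole mixture, without claiming a responsible constituent or increased angiotensin II signalling. An endotoxin assay and a polymyxin B or TLR4 inhibitor arm would be useful if you later want to identify the active component, but the present conclusion doesn't depend on them.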